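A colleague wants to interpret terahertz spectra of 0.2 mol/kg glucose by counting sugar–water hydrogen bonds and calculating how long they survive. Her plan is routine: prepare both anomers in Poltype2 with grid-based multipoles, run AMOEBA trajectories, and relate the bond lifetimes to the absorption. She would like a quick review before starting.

Her lifetimes depend on a default that cuts hydroxyl oxygen quadrupoles to 0.7 of their gas-phase values. It leaves glucose's hydration free energy about 4–5 kcal/mol short of a widely used but uncertain reference. Undoing it largely closes that gap and lengthens the hydrogen bonds glucose donates to water. It also worsens diffusion at high concentration, which would need experimental checking above 0.5 mol/kg. She should inspect her file and compute β-glucose's hydration free energy at 0.7 and 1.0. Given roughly −20.5 and −26 kcal/mol, she should count bonds using 1.0.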